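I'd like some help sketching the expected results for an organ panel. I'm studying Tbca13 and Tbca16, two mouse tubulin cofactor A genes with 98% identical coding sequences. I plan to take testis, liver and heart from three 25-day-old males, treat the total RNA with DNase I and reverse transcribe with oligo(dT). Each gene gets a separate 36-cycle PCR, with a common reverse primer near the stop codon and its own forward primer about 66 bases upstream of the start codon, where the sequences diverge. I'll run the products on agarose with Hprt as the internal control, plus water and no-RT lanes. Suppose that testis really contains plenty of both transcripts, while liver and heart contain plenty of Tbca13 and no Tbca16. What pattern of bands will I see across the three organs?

A PCR product accumulates exponentially only when both primers bind and extend, so one discriminating primer is enough to separate two genes. The 98% coding identity would cause cross-amplification if both primers lay within that sequence, but your forward primers sit upstream, where the genes diverge. The shared reverse primer alone gives only linear copying, which will not make a visible band.

You should therefore see strong Tbca13 and Tbca16 bands in testis, and a strong Tbca13 band with an empty Tbca16 lane in liver and heart, in all three mice. Both products should be roughly 400 bp. Hprt should appear in every organ, and the water and no-RT lanes should be blank.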